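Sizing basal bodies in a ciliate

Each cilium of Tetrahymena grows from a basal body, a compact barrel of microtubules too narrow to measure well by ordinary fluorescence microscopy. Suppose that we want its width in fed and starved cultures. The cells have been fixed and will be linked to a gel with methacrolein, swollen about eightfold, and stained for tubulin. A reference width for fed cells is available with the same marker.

Dividing the imaged width by the gel's expansion factor assumes that the barrel swells as much as its surroundings. This depends strongly on anchoring time. Hours in methacrolein, probably by overfixing the proteins, can hold a centriole to about fivefold expansion in an eightfold gel. Even 20 minutes costs roughly 15% of its diameter.

Treat the cells with 0.1% (v/v) methacrolein at 37 °C for only 7–10 minutes, separately from gelation. Remove the reagent promptly, counting any pelleting time as exposure, and give two or three 5-minute PBS washes. Then embed, denature, expand, stain, and re-expand.

Measure about 20 end-on barrels from fed cells at a consistent height and calculate:

Local expansion = mean expanded diameter / reference diameter.

This should equal the measured gel factor. If it does not, try 3, 7, 10, and 20 minutes, since insufficient anchoring also narrows the rings, and then adjust denaturation. Keep the condition that agrees with the gel. The recommended window rests on limited evidence from centrioles, so complete this calibration before trusting it in a ciliate.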